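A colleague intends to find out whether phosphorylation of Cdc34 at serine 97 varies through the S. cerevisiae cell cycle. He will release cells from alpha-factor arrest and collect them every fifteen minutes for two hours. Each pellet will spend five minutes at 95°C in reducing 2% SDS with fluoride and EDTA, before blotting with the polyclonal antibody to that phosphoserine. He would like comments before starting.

Dropping timed samples into hot SDS is most people's first choice, but for this site and antibody it gives no detectable band, even with those inhibitors. The heat may cause the loss. Glass-bead lysis reveals the band without enrichment, and he should use it throughout.

At each time point, he should pellet the cells at 4°C and freeze them directly in liquid nitrogen. After a water wash, each pellet goes into 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, supplemented with protease inhibitors. Three one-minute rounds with 0.5 mm acid-washed beads typically bring the protein to about 5 µg/µl. He should load roughly 50 µg in Laemmli buffer, unheated for safety's sake, and normalize to total Cdc34.

Excess unphosphorylated recombinant Cdc34 should give no phospho band, and a strain with truncated Cdc34 should give a shifted one. My recommendation is to keep the sampling schedule and replace the extraction before he collects anything.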